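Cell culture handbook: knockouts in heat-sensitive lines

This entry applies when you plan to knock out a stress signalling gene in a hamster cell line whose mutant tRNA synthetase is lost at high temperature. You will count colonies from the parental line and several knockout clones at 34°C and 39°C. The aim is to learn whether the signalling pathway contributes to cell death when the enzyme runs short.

Most people would confirm a rescue by making more clones. However, independently built yeast cdc9-1 rad14Δ strains can all look rescued while retaining their ligase. Whether this extends to hamster cells is unsettled.

1. Retest growth, since initial calls can be wrong.
2. Immunoblot the synthetase in wild-type, parental and scored cells at restrictive and rescue temperatures, with a loading control, since growth cannot reveal retention.
3. If knockouts have more, report rescue associated with restored protein.
4. Otherwise, since blots miss bypass suppressors, claim a pathway role only when a second pathway knockout rescues and add-back reverses the rescue.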